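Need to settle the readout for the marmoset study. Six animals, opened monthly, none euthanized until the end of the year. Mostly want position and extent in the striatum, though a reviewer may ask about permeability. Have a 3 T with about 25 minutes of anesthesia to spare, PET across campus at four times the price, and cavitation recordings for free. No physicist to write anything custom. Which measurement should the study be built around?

Build it around gadolinium-enhanced T1 MRI, using a stock 3D fast spin echo (SPACE, CUBE or VISTA) before and after contrast. Make enhancing volume and distance from the intended target your primary outcomes. This sequence darkens flowing blood, helping separate leaked gadolinium from that still in vessels, and often shows faint leakage better than MPRAGE. The advantage varies between setups and may not hold in marmosets, so check it against a postcontrast gradient echo in your pilot.

1. Place the intravenous line beforehand, with a low-volume extension so you can inject without moving the animal. Use the smallest coil that fits, and keep the animal warm.
2. Allow four minutes for positioning and localizers, then six for the precontrast scan. Start near 0.5 to 0.6 mm isotropic, TR 600 to 700 ms and minimum TE (about 6.4 ms).
3. Give 0.2 mmol/kg of a macrocyclic agent, subject to veterinary approval. Dilute it and account for dead space, since the dose is only about 0.1 mL.
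4. Wait eight minutes, using the gap for T2* or SWI to check for bleeding.
5. Repeat the T1 with identical settings, finishing at about 25 minutes.

Register the pair, calculate percent enhancement and threshold at about three standard deviations above untreated striatum. Exclude slow veins and choroid plexus, which can stay bright. Keep the intervals from sonication to injection to scan constant each month. Pilot one session before locking the protocol, and use a 3D spoiled gradient echo if the spin echo cannot reach that resolution in time. In that case, mask the vessels, which survive subtraction and can inflate the volume.

For the reviewer, percent enhancement is an index of leakage, though not a permeability measurement. In two or three animals, use a separate session for stock variable flip angle T1 maps with B1 correction, before and after contrast, to estimate gadolinium concentration. A true transfer constant needs dynamic imaging and a blood input curve, which is difficult in marmosets without physics support.

Record cavitation every time for dose control, but it cannot give you position or extent. PET is too coarse for outlining openings this small, and earns its price only if you need uptake of a particular labeled drug.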